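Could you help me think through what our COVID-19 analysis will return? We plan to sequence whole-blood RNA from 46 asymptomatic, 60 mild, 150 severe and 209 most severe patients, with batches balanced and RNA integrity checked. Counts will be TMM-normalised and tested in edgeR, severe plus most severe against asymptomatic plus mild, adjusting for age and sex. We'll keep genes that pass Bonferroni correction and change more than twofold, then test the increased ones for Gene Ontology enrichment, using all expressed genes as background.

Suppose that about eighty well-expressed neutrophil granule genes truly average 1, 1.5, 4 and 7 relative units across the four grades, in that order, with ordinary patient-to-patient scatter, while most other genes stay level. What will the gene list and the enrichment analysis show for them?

The comparison depends on the patient-weighted mean in each pooled group. The asymptomatic and mild patients average (46 × 1 + 60 × 1.5)/106, or about 1.28 units. The severe and most severe patients average (150 × 4 + 209 × 7)/359, or about 5.75. The expected ratio is therefore about 4.5, a log2 fold change near 2.2.

Pooling grades could conceal a graded response or make the result depend on the dividing line. Here, however, expression rises at every step, so nothing cancels. Even the adjacent mild and severe grades differ by about 2.7-fold, and moving the boundary one grade either way gives roughly 5.1-fold or 2.4-fold. Pooling does add within-group variation, but with 106 and 359 patients the standard error should be roughly 0.1 to 0.2 log2 units. The effect is then ten or more standard errors, against about 4.7 needed for Bonferroni correction. Age and sex adjustment would have to remove more than half the log effect to bring it below twofold, which is unlikely.

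Normalisation could also absorb a shared increase if it involved much of the transcriptome. Eighty genes among thousands of stable ones fall well within what TMM trims, so their rise will be preserved.

All or nearly all of the eighty genes should appear in the increased list, at around 4.5-fold, and Gene Ontology analysis should show strong enrichment for overlapping terms such as specific granule, azurophil granule, secretory granule lumen and antimicrobial defence, along with neutrophil degranulation where the annotation includes it. The two-group result will not display the stepwise rise, which needs a plot by grade. Because the RNA comes from whole blood, the increase may reflect more neutrophils, more immature neutrophils or more transcript per cell.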